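## Nef traces in PCR-negative macaques

In live attenuated SIV vaccine work, an animal with no challenge-virus RNA or DNA and no antibody boost is usually called completely protected, often implying sterilising immunity. Yet four to five months after challenge, lymph node CD8+ T cells respond to Nef, a protein the vaccine lacks, among animals both with and without wild-type viraemia.

Routine assays miss this. Vaccinees without wild-type viraemia have no detectable wild-type RNA in tissues and no anti-p27 boost, and most lack detectable wild-type DNA.

After vaccination with doxycycline-dependent SIVrtTA, the spleen can also stain for Nef in animals without wild-type viraemia, more diffusely than in unvaccinated infected animals, although this evidence is anecdotal and unquantified. After SIVmac239Δnef vaccination, it looks like uninfected tissue.

The likely reason for these traces is that challenge virus infects cells, makes Nef, and is then suppressed or cleared.

These traces occur in Indian rhesus macaques challenged intravenously with homologous SIVmac239. They aren't established for mucosal or heterologous challenge, other deleted genes or other species. Strain-specific PCR and serology remain right for judging protection from overt infection.

## Testing nodes and spleen for Nef

Add two assays at necropsy.

First, stimulate viable mesenteric lymph node cells for 14 hours with peptides from the Nef region unique to the challenge virus, using 15-mers overlapping by 11 residues at 5 µg/ml. Stain for IFN-γ, TNF-α, IL-2 and IL-17, and count CD8+ responses above 0.01% after subtracting medium-only background for each cytokine combination. This finds responses among animals that PCR and serology class as completely protected, but it does not separate complete from partial protection.

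Second, stain spleen with an antibody specific for wild-type Nef, such as KK77. This can flag animals that RNA PCR and serology do not, with or without a wild-type DNA signal in the spleen.

## Deciding how to report trace-positive animals

Background and cross-reactivity aren't excluded, so check both assays before reclassifying animals. Run them blind on the same tissues from vaccinated but unchallenged animals, matched for vaccine and time since vaccination, alongside naive and wild-type-infected controls. Pre-challenge blood cannot replace these tissues.

If unchallenged samples react similarly, do not reclassify on that assay. If signals appear only in challenged animals, report probable controlled or cleared infection. The first thing to try is then an intermediate category for stain-positive animals, between complete and partial protection. Whether a T cell response alone justifies that category isn't established, so for those animals, report the response and keep their existing classification.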